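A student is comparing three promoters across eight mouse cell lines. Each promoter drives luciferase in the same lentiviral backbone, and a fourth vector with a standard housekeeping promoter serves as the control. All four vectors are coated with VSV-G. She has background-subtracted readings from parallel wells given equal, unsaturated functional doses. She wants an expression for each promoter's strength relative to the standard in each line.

Write the signal as S = dose × entry efficiency × post-entry efficiency × promoter activity.

When envelopes differ, dividing by a VSV-G control leaves the factor entry_test/entry_VSV-G. A line resisting only VSV-G then gets an inflated score or is wrongly discarded.

Here every vector carries VSV-G, so entry cancels within each line, along with dose and the shared post-entry steps:

S_test/S_control = activity_test/activity_standard.

She should therefore divide by the control as usual. Where the control is undetectable, she should omit the ratio, because its denominator has not been measured.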